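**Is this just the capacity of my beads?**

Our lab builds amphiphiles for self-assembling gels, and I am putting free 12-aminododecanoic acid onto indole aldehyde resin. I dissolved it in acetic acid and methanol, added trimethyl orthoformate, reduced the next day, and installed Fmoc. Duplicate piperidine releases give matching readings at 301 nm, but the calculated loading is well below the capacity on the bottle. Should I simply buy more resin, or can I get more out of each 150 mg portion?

**Best answer**

Your reading comes from sites that formed an imine, were reduced, and then accepted Fmoc, whereas the bottle lists the starting aldehydes. Imine formation releases water, so the way you remove that water strongly affects the final number.

Keep your solvents, since this amino acid hardly dissolves in THF or dichloromethane, but swap the orthoformate for lots of 3 Å molecular sieves. Odd as that sounds in acid, it can raise loading about threefold. Side reactions of orthoformate with the amine or aldehyde are possible explanations, though neither is proven.

For your portion, assuming about 0.12 mmol, work as follows.

1. Put the resin, 5 g of beaded sieves and 5 mL of anhydrous methanol into a 50 mL polypropylene tube.
2. Pour in a fully clear solution of 517 mg of amino acid (20 equivalents) in 7.5 mL of glacial acetic acid. Shake the tube on its side at 37 °C for 18 hours.
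3. Transfer the slurry, leaving the sieves behind. Cycle its supernatant back over them until you have recovered the resin.
4. Stir the slurry with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at ambient temperature. It gives off hydrogen and potentially HCN, so vent it inside a hood and dispose of liquids as cyanide waste.
5. Filter and rinse with methanol until dust-free, or your assay will read low. Dry to a steady mass.
6. Give the DMF-swollen resin 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA. Rinse with DMF, methanol and lots of dichloromethane.
7. Give it 18 hours with 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane, then rinse and dry. An hour in acetic acid/methanol/triisopropylsilane (80:15:5) removes this carboxyl protection later.

Repeat your piperidine assay in a 1 cm cuvette, using mmol/g = A × volume in mL × dilution / (7.8 × mg of resin). The threefold figure rests on little evidence and promises no particular loading, so compare against your existing batch before ordering anything.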